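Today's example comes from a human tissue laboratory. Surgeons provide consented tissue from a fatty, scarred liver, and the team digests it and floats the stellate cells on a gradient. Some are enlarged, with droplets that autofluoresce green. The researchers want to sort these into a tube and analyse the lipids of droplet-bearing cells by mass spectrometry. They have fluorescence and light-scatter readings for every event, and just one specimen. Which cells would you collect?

Many of you will pick the green cells that scatter most, expecting the most lipid. With hypertrophied mouse stellate cells, that choice gives you mainly opaque cells whose fluorescence fills the cytoplasm. Your purity check approves them, and once you have extracted the lipids, you can never see the mistake.

So plan to put a lid on side scatter and take the middle of the green-bright cloud. Make the scatter axis linear, or the middle and top will crowd together. If you have a 561 nm scatter detector, use it, since the droplets fluoresce under 488 nm light.

Now, this rule is not established for human cells. Spend a little of your specimen checking it. Sort some medium and some high scatterers, and look at 100–200 of each with phase contrast and fluorescence. Count as intact only those with separate glowing droplets, and set your lid where the opaque ones begin to outnumber them.

Even in mice, you should expect just half or so to be intact. Extract the same day, and report your intact fraction, because your spectrum will include opaque cells too.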